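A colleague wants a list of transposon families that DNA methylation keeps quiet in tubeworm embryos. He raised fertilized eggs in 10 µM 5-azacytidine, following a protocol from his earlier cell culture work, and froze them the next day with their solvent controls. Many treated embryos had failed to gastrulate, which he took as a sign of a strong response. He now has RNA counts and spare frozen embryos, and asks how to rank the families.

The natural first move is to rank by fold change, but that assumes methylation fell. In invertebrate embryos, 5-azacytidine can wreck development without detectably demethylating, so his ranking could reflect toxicity alone.

He should first compare the frozen treated and control embryos by shallow enzymatic methyl sequencing. Since gastrulation failed, he also needs a new pilot of several inhibitors, including GSK-3484862 near 5 µM (unproven in annelids) and zebularine at 10–100 µM. He should measure methylation against solvent controls in at least three crosses, choose the lowest reliably demethylating dose that preserves gastrulation and body plan, and size new RNA work for that loss, however small.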